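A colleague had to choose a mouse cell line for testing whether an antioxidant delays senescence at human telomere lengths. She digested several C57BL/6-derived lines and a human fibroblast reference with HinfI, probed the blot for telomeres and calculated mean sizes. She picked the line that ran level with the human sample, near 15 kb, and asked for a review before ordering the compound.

These fragments run from the last restriction site to the chromosome tip, including roughly 10 kb of subtelomere in mice but only a few kilobases in humans. Her chosen line may therefore have only about half the human repeat length, so she should choose again. She should load equal amounts of digested mouse DNA spanning long to short telomeres, regress mean fragment length on total telomeric signal, and subtract the zero-signal intercept. The right line is the one that then matches the human reference, corrected with its own offset.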